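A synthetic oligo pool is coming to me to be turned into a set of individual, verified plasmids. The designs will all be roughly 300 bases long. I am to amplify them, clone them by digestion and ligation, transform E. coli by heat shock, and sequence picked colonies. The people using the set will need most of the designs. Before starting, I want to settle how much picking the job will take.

The usual approach is to sequence the amplicon and simulate picking from its frequencies, which wrongly assumes that cloning preserves them. They shift more during cloning than during PCR, even with uniform insert lengths. That simulation is a best case, and real coverage falls below it by anything from some ten percentage points to almost half the designs. I cannot apply a fixed correction. Nor can I rely on doubling the picks, since the extra colonies would include few of the severely depleted designs.

The cause is unsettled. Designs might insert or grow unequally, or many colonies might be siblings of a few transformants. I can plan the picking without knowing which.

First, I will check that the amplicon contains the designs we need. If it does not, I can reject the pool there, because cloning will not bring them back.

Second, I will spread the transformation across enough plates to save some and scrape the others. The scrape must contain many more colonies than I intend to pick.

Third, I will extract its plasmids and sequence them together with the amplicon, keeping further PCR to a minimum.

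Fourth, I will equalize read depth and simulate increasing numbers of picks from each sample. Undetected designs will count as missing, and I will remove the expected share of picks with sequence errors or mixed clones. The colony result will be approximate, since big colonies and plasmid-rich cells supply more reads. Any difference between the forecasts tells me that skew exists, but not why.

If only the amplicon forecast can meet the target, I will combine several fresh ligations and transformations, aiming for independent transformants well in excess of picks, and repeat the measurement. After that, I would try ordering the depleted designs as a smaller pool, although neither rescue has been validated. Once the colony forecast meets the target, I will pick the number it calls for from the saved plates.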